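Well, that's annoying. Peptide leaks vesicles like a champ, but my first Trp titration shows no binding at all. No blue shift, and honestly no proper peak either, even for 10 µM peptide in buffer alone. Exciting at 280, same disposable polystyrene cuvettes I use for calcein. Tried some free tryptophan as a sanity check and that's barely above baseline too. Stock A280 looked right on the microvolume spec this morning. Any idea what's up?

It's almost certainly the cuvettes. Polystyrene absorbs strongly at 280 nm, so very little excitation light reaches your sample, whereas calcein's 490 nm passes straight through. Free tryptophan failing too points to the optics, and the microvolume reading was fine because it involved no cuvette. You haven't tested binding yet.

Borrow a quartz fluorescence cuvette with four clear sides and rerun 10 µM tryptophan in buffer. Excite at 280 nm with 5 nm slits and scan from 300 to 450 nm, and you should see a broad, obvious peak around 350 to 355 nm. You can also confirm the cause in a minute by reading a buffer-filled polystyrene cuvette against air at 280 nm. UV-transparent disposables will do as a stopgap if they're suitable for fluorescence and give a clean blank.

If tryptophan still looks flat in quartz, check for a filter or low detector gain left over from the calcein method. Then look for the water Raman peak, near 309 nm with 280 nm excitation. If that's missing even at high gain, have the lamp and UV optics checked. If it's there, try fresh tryptophan in plain water, since something in your buffer may be absorbing or quenching.

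For the repeat, use 2 to 5 µM peptide and calcein-free vesicles with the same composition and buffer as your leakage assay. Add lipid in steps from about 10 µM to 1 mM, letting each reading settle, then subtract matching vesicle blanks and correct for dilution. Binding usually gives a blue shift of 5 to 20 nm, often with higher intensity. Fit the intensity near 330 nm, since peak position isn't linear in fraction bound. Your free tryptophan, titrated in parallel, lets you correct for scattering losses. If you get a good peak but no shift, try acrylamide quenching with 295 nm excitation or a vesicle pelleting assay, as Trp can stay exposed on a bound peptide.

Keep Triton X-100 from your leakage work out of the quartz cell, because its UV fluorescence overlaps with tryptophan's.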